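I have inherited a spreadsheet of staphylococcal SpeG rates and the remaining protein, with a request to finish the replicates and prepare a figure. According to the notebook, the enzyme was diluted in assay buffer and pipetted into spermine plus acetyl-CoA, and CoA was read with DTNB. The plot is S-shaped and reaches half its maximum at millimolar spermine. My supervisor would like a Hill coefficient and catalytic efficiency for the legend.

More replicates could simply reproduce a handling effect. SpeG added without prior polyamine exposure can look sigmoidal with spermine and roughly a thousandfold less efficient, possibly because its allosteric sites start empty.

I will keep 4 mM spermine in the first dilution and 0.4 mM in the working stock. Next I will pre-incubate at every test concentration, counting carryover, until longer waiting changes nothing. Only then will I add acetyl-CoA. I expect a hyperbola, but the explanation is unproven, so I will run otherwise identical unprimed wells before writing the legend.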